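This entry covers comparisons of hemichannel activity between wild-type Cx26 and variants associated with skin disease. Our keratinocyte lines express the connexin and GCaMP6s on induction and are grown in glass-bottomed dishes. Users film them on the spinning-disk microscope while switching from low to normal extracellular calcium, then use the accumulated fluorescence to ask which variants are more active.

1. Induce for about 24 hours, since leaky channels kill cells when expression is uncontrolled.
2. Preincubate confluent dishes at room temperature for 15 minutes in 60 µM Ca2+. Do not go lower simply to open more channels. Most of the signal comes from a broad wave following the first spike, and 20 µM can erase it, making an active variant look quiet.
3. For each new line, test several starting levels with and without 100 µM flufenamic acid, because the threshold is not well characterized. Choose a shared level that clearly separates these conditions.
4. Film 20 seconds of baseline at one frame per second, then ten minutes at 2 mM Ca2+, to capture the whole wave.
5. End with about 0.4 µM ionomycin. A clearly higher peak rules out earlier saturation.
6. Normalize mean F − F0, where F0 is baseline, to its ionomycin peak, and integrate from add-back until just before ionomycin. Treat this as an index, since cellular amplification may be nonlinear.
7. Verify both Ca2+ solutions before calling a variant inactive, because either can cause a missing wave.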